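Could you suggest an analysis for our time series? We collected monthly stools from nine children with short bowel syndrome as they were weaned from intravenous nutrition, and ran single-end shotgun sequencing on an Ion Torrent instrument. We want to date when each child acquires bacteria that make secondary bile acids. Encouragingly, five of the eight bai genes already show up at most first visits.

Such hits can arise on any sequencer, probably because nonproducers carry relatives of baiA, baiB, baiCD, baiF and baiH. Even together, these five cannot date acquisition.

Use each child's first convincing baiE detection. Count baiG or baiI as corroboration, remembering that some producers lack them. Before trusting earlier negatives, check depth and search references spanning Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25. Merely relaxing identity can admit baiE-like genes outside complete operons. This rule has little validation, so measure fecal bile acids around the apparent transitions.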